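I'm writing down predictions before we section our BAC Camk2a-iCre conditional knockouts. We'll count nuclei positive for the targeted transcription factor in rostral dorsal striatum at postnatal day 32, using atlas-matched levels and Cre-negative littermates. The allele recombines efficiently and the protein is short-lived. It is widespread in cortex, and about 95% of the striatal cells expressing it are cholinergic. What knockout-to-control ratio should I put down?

Uneven cell density across the striatum is the usual concern, but matching your levels takes care of it.

More important is that nearly all your signal comes from a tiny share of the tissue. A driver can look selective overall while acting in most members of a population that small. And because excision is never undone, the relevant question is whether a cell has ever made the recombinase.

Cholinergic interneurons are fewer than one in fifty striatal neurons. Treating them as untouched by a "projection neuron" driver would give you a ratio near one, far too high, and make a correct result look like degeneration.

Put down roughly 0.1 to 0.25. The BAC iCre line is known to recombine in about 80% of these interneurons, although that figure rests on limited evidence. The estimate is 1 − f × r, where f is the cholinergic share of expressing cells and r is the recombined share of cholinergic cells. For you, 1 − 0.95 × 0.8 gives 0.24, and an efficient locus may go lower. Confirm r with a reporter cross stained for choline acetyltransferase (ChAT). Also count ChAT-positive cells in your knockouts, where density should hold steady if the neurons have simply lost the factor.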